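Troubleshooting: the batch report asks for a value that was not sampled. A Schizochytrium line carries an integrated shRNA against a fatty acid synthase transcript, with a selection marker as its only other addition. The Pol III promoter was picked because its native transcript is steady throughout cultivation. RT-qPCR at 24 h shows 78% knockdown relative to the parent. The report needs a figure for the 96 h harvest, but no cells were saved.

Report about 58%, marked as an estimate. Copying 78% into the harvest column would probably overstate repression, because shRNA silencing in Schizochytrium weakens as a culture ages, even when the promoter's native transcript stays level. One possible reason is that the host has no RNA-dependent RNA polymerase (RdRP) to amplify the signal, and this line has not been given one.

With knockdown expressed as a fraction, use K(96) ≈ K(24) − 0.20. The deduction reflects the roughly 20% that an added RdRP can restore late in a run. Treating that gain as relative gives K(24)/1.2, or 65% here. Check whether the report's conclusions survive losses of 5–35 points, which means knockdown of 43–73%. That range is a judgement, since the direction of the change is better established than its size.

To replace the estimate, sample three independent transformants and the parent at 24, 60 and 96 h in the next batch. At each age, calculate K = 1 − R_shRNA/R_parent, where R is normalised target mRNA.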